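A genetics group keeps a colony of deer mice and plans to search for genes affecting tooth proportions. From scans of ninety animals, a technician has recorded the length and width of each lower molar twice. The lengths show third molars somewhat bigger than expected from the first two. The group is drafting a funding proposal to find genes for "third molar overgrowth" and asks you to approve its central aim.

Question 1. Why is the aim premature?

Only length supports it. A wide second molar raises the area predicted by the inhibitory cascade, and a narrow third lowers the area observed. These same teeth could therefore be undersized by area. Such reversal has been shown in only one species, so it needs checking here.

Question 2. What should be calculated before approval?

Average the repeat readings and estimate area as length times width. Using all the same animals, find D = (M3 − 2M2 + M1)/M1 for length and again for area. Bootstrap each mean's 95% interval. Calling the tooth simply larger than predicted requires both intervals to lie above zero.

Question 3. Suppose length gives a positive interval and area a negative one. Which should guide the gene search?

Both should, because neither is established as the truer measure. The proposal should describe the tooth as longer than predicted but smaller in area, retain both traits, and examine width ratios before suggesting any growth mechanism.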